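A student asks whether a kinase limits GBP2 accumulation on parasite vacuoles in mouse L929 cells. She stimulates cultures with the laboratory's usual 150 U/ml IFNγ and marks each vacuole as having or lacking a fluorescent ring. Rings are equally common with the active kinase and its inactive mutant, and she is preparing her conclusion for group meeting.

**Why might her stimulation hide an effect?**

Abundant IFNγ may induce so much GBP2 that a limited supply of kinase makes little difference.

**What does counting rings miss?**

It misses dimming. A ring that has lost half its protein can remain plainly visible.

**What should she do before concluding?**

She should titrate IFNγ from 0.1 U/ml upwards, then compare both constructs along the rising loading curve, especially near threshold. She should locate vacuoles independently of GBP2 and quantify each one's fluorescence above background. Matching intensities across that range would justify a negative conclusion.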